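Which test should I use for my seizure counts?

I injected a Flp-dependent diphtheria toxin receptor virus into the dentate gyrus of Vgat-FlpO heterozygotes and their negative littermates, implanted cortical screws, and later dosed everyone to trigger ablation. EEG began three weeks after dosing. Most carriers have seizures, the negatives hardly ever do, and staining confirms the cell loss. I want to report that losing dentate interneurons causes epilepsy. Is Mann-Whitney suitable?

Most people would start by testing carriers against negatives, but no test can separate ablation from genotype in those groups. Vgat-FlpO heterozygotes can seize after injection and implantation alone, possibly half or more of them, even if they looked normal beforehand. Their rates can resemble those seen weeks after ablation, which is when you recorded. The evidence is thin and the cause unsettled, so check your own colony.

Randomize identically operated, receptor-expressing carriers to toxin or saline, and add reporter-expressing carriers given toxin. Allow two weeks of recovery, then collect at least a week of continuous video-EEG before dosing. Keep recording through dosing and for four more weeks. Analyze each week separately, because the clearest effect may come in the first.

Subtract each mouse's baseline daily rate from its later rate. Your effect is the mean change in ablated carriers minus the mean change in control carriers. If they seized at baseline, you can claim worsening at most.

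For now, report the seizures and say that ablation cannot be separated from the line's susceptibility. Your staining establishes only that cells were lost.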